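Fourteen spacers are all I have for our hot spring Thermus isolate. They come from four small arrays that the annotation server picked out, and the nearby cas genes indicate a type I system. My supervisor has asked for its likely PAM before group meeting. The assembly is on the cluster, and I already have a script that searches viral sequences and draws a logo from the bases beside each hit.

My script assumes the server cut the spacers correctly, and I should test that first. Degenerate outer repeats can probably shorten the consensus in small arrays, so that leftover repeat gets labeled spacer. Evidence on how often this happens is thin, but checking my own set takes minutes.

After orienting each repeat family against a known relative, I'll tabulate base frequencies inward from both spacer ends. Unrelated spacers should differ almost immediately. If several terminal columns barely vary, I'll call that length k and move those k bases into the adjoining repeats, then make sure the internal copies agree.

Skipping this would cost real targets roughly 0.75k extra mismatches. A 5′ block would also push my logo window k bases upstream, potentially past the entire PAM.

With so little material, I'll also inspect the gaps between neighboring arrays for decayed repeats and missed spacers. Then the script can run, with arrays excluded and duplicate targets removed. Mismatches piling up at one end will send me back to the boundaries. I'll present any motif as an untested candidate.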